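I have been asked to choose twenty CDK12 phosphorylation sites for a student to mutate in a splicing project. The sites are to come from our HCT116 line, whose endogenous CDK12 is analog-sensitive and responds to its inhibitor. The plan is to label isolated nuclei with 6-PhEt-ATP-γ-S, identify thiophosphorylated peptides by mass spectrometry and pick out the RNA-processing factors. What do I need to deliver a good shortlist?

I can only choose from sites that get labeled, and this knock-in labels weakly in nuclei despite responding to inhibitor. On its own it gives a short list that lacks even the RNA polymerase II C-terminal domain. The student could miss the best targets before ordering a single primer.

So my first job is to express additional Flag-tagged analog-sensitive CDK12 in the line. That brings in the known substrate and roughly quadruples the candidates. I'll confirm higher expression by immunoblot, and cyclin K binding by Flag purification and mass spectrometry. I'll keep sites shared by two biological replicates, subtracting those from wild-type nuclei given analog or overexpressing nuclei given ordinary ATP.

Much of the gain could still be off-target, so I need phosphoproteomics of inhibitor-treated cells with normal kinase levels. I'll include THZ531, which also blocks the compensating kinase CDK13. I expect fewer than half of the sites to fall, leaving the others unresolved. Since a fall can be indirect or due to CDK13, the student will get sites that both decrease and are phosphorylated by purified CDK12.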